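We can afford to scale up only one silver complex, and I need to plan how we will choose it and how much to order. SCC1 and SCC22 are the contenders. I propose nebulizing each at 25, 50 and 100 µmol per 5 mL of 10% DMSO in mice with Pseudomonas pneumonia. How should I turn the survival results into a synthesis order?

Change the vehicle first, or you may order the wrong compound in the wrong amount. Both complexes give diminishing survival benefit as the dose increases in 10% DMSO, whereas in water the benefit persists or increases. Water is not proven better side by side, but it is workable for both. Run all three doses in sterile water with a concurrent infected water sham, and subtract that sham's survival from each group's. Leave DMSO results out of this ranking. Order the winner in water, multiplying its selected amount per load by the loads you will need.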